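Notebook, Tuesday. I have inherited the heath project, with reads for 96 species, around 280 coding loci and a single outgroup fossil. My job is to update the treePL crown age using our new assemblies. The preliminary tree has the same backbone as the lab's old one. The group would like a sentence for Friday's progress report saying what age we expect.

A quick "same tree, so expect the same age" would mistake agreement in branching order for agreement in branch lengths. My date is roughly the fossil age times crown depth over calibrated node depth. If reprocessing cut that denominator by a third and left the crown alone, the age would rise by half. Bootstrapping the new matrix would never warn me.

So I need the old pipeline reproduced, plus ordinary and codon-aware alignments of the new assemblies. I'll filter each at 15%, 50% and 80% gene recovery per sample, keeping the species that anchor both nodes. Each version needs new branch lengths, cross-validated smoothing and dated replicates under the same fossil.

Where intervals separate, I'll check ratios, outgroups and long tips, then isolate individual steps on common taxa. I'll also vary the calibration and clock for my best-quality, youngest and oldest versions. The headline will be the sensitivity range, backed by a full table.

For Friday I'll write, "Relationships are consistent, but the age may change substantially in either direction."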